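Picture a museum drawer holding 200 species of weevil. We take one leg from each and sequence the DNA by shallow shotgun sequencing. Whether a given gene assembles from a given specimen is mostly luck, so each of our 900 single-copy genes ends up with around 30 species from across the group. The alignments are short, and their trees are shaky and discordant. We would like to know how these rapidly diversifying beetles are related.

Now, shaky trees make you want hybrid weighted ASTRAL, because it discounts doubtful quartets. With 20 to 60 percent of species randomly absent, that instinct serves you well. But do the division. Thirty out of two hundred leaves 85 percent absent, and at around 80 the weighted program can lose to plain ASTRAL-III, even when the gene trees are noisy. Nobody knows why. The programs also search differently, so the weights may be innocent.

So take your original gene trees and analyze them three times, with Asteroid, unweighted ASTER and ASTRAL-III. Expect Asteroid to do best of those, and mark any clade they dispute. Why not just use ASTRAL-III? Because past 90 percent it can stumble too, although adding Asteroid's splits to its search largely repairs that.

Notice that luck scattered our gaps. Had each gene been recovered within just one clade, you would prefer support-weighted ASTRID. Always ask how much is missing and where.

These cutoffs rest on narrow evidence. You can test them by simulating genes on a known tree, with your own gaps.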